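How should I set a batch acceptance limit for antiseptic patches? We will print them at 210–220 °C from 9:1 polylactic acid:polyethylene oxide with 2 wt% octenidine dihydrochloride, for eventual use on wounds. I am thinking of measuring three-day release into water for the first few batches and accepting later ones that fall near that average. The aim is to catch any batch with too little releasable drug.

A water soak is the customary test, but these prints release almost no octenidine into water, so good and deficient batches would both read near zero. With 2 wt% of the surfactant Tween 20 present, nearly everything comes out within three days.

Shake weighed patches in that solution for 72 hours at 37 °C, then calculate concentration × volume / drug load. Test a wound-relevant medium in parallel, since culture media release roughly a tenth at most and passing in Tween doesn't establish delivery to a wound. Base your acceptance limit on the Tween values.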